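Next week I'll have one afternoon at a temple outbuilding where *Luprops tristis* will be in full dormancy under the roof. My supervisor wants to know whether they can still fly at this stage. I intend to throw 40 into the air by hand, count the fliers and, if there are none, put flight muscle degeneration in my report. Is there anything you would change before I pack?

Pack an earthen tile, a plastic tray and water. Fully dormant *L. tristis* won't fly when thrown, but they take off en masse from a wet tile, so your plan would make capable fliers look flightless. Set the tile clear of the tray walls, half cover it with water, and place 20 randomly picked beetles on top per run. Time a pilot, wait well beyond its slowest takeoff, and report fliers out of those tested. If none leaves, check the setup with active beetles, and leave degeneration out of your report unless dissection confirms it.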